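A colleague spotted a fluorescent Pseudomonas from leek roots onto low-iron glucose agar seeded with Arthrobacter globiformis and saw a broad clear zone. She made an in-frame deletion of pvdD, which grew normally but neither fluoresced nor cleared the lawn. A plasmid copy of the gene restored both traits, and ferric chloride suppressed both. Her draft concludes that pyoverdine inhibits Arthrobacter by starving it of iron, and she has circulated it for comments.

Test purified pyoverdine at the concentration this strain actually produces before keeping that conclusion. The deletion and complementation show that pvdD is needed, but another antimicrobial could depend on the same machinery or on pyoverdine signalling. Ferric chloride shuts down that pathway too, so it gives no independent confirmation.

Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Check the material by HPLC, because other metabolites can come along. Estimate the pyoverdine level in the original plates, and apply doses below, at and above it to Arthrobacter on the same agar. Include iron-saturated pyoverdine and a solvent blank. Faint inhibition at a realistic dose cannot account for a broad zone.

Next, see whether production and activity come apart. Measure both in glucose minimal medium and in casamino acids, and check whether any other inactive mutants still make pyoverdine. Compare extracts on one assay agar, since the medium can change the indicator's sensitivity. Plentiful pyoverdine without inhibition argues that it is not enough.

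Then locate the activity. Extract both cells and supernatant from the active medium with ethyl acetate, saving the aqueous phase, which holds the pyoverdine. Run reversed-phase HPLC to 100% acetonitrile and hold it there, as very hydrophobic compounds may emerge only then. Assay every fraction, with the deletion mutant processed alongside.

Also delete other candidate pathways, such as lipopeptide synthesis. A zone that shrinks but persists suggests more than one contributor.

The draft can name pyoverdine if realistic doses reproduce the zone and the activity purifies with it. Inactivation by iron loading would then support starvation. Siderophores often do act this way, and the evidence for exceptions is narrow, with the mechanism unproven. Until these tests settle her case, she should write that inhibition requires pvdD and low iron and that the compound is unidentified.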